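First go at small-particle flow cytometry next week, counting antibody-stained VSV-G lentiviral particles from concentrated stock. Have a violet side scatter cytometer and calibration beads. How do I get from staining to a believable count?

Stain concentrated, dilute heavily, and trust the count only if it falls in proportion to dilution and clears your controls. Report it as VSV-G-positive events/mL, because vesicles carry VSV-G too and a cluster counts as one.

1. Choose a bright, directly conjugated antibody against the ectodomain. Common VSV-G tag antibodies recognize the cytoplasmic tail and won't stain intact particles. Spin it at about 16,000 g for 10 minutes to remove aggregates.
2. Clean the instrument until 0.1 µm filtered PBS gives a low, steady background. Trigger on violet side scatter just above the noise, using the slowest flow rate.
3. Run the beads at your sample settings. Polystyrene scatters much more than virus of the same size, so convert with software such as FCMPASS. Fluorescence needs its own calibration beads.
4. Stain about 10^9 particles/mL, estimated from p24 at roughly 10^4 particles per pg. Try 0.25, 0.5, 1 and 2 µg/mL antibody for an hour at room temperature in the dark, and pick the best separation.
5. Prepare buffer alone, antibody alone, unstained virus, an isotype control and, ideally, a stained prep made without VSV-G. Also treat stained virus with 0.1% Triton X-100, which should remove enveloped particles while leaving antibody aggregates.
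6. Fix according to your biosafety rules, typically with 2% paraformaldehyde, then dilute instead of washing. Run twofold steps from about 1:100 to 1:3,200, recording one to two minutes each with buffer between samples.
7. Use at least three dilutions where counts halve and median fluorescence stays constant. Falling brightness suggests that several particles were being counted as one, so dilute further.
8. Subtract the matched antibody-only count, divide by the volume acquired and multiply by the total dilution. Verify that volume by weighing or with counting beads.

Purified VSV-G vector can self-aggregate in PBS, and the clusters survive dilution, so they can pass step 7. If you see a bright, high-scatter tail, try dispersing an aliquot in 10% serum below pH 7.4 before staining, with a matched virus-free blank. A smaller tail and higher count suggest you were undercounting. Don't filter the clusters out, since that loses virus.

If the population runs into the scatter threshold, try fluorescence triggering and treat a still-truncated count as a lower bound. Expect far more particles than transducing units, often 100 to 1,000 times more.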